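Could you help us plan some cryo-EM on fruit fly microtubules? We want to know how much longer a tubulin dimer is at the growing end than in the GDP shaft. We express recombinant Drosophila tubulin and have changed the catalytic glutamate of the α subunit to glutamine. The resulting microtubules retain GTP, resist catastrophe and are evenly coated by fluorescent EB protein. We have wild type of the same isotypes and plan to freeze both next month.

Make the asparagine mutant too before you freeze anything. Your checks show that hydrolysis is blocked, but they do not show that the lattice is faithful. Human αE254Q passes them all, yet grows and nucleates too fast, curves, and probably shows only half the cap's expansion. It works best as a minority component.

1. Begin with 2 µM glutamine mutant (Q), 8 µM asparagine mutant (N) and 1 mM GTP. This recipe comes from human α1B/βIII tubulin, so flies need their own titration.
2. Measure seeded plus-end growth at fixed total tubulin, covering 5–30% Q, both pure mutants and wild type.
3. Fit speed against Q fraction with a saturating exponential. Take the fraction giving wild-type speed and straight, evenly decorated filaments.
4. Check nucleation, persistence length and protofilament number against fly wild type, and confirm incorporation by mass spectrometry.
5. Reconstruct the blend without symmetry or EB protein, which alters spacing. Subtract the dimer rise of GDP microtubules with the same protofilament number.

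Report the difference as an estimate from a mimic.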